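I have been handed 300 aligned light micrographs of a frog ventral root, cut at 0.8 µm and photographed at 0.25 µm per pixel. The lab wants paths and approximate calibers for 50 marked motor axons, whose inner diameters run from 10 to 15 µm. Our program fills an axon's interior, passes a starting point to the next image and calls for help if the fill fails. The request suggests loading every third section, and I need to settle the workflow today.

Is there any reason to load more than that? Skipping sections backfires when many axons are under about 4 µm across. Their interiors span few pixels, so a little wandering, shape change or misalignment puts the inherited seed outside. Failures per step then grow faster than the number of steps shrinks, and the shorter stack needs more corrections.

My smallest target is 10 µm across, which is 40 pixels. A central seed has about 20 pixels of interior on every side, so a slip of a few pixels leaves it well inside. The thin fibers that cause the trouble are absent from my list. I will use every third section as requested, in the following way.

1. I will record each marked axon's inner area on the first image and convert it with d = 2√(area/π) to get its starting caliber.
2. I will load 100 images, set the spacing to 2.4 µm and keep them in grayscale, since binarizing can open gaps in the myelin and let fills escape.
3. I will seed each axon near its center and propagate it through the series, reseeding whenever the program stops.
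4. After the first dozen images, I will estimate the total corrections as 50 axons × 100 images × the observed stops per axon per image. Tolerance for skipping is not well documented across programs, so this also gives me a figure for our own.
5. I will inspect the finished paths for jumps and the areas for abrupt changes, expressed as percentages of each axon's mean. I will also confirm that no trace follows a pale gap between neighboring sheaths, because such mistakes need not trigger a stop.

Then I can export the coordinates and mean diameters, noting that they describe these 50 large axons at 2.4 µm spacing.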